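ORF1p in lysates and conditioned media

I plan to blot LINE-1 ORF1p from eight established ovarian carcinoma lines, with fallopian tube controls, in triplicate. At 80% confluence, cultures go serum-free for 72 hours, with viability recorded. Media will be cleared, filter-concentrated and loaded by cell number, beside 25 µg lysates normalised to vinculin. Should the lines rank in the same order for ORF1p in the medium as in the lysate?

What reaches the medium is each cell's ORF1p content multiplied by the fraction released and recovered. LINE-1 expression tends to vary widely between carcinoma lines, plausibly tenfold or more, so release would have to vary comparably to overturn the ranking.

Death during 72 hours without serum is the likeliest source of such variation. A line losing 15% of its cells could outrank a similar expresser losing 3%. Leakage still scales with content, though, so it is unlikely to lift a weak expresser above a strong one, and your viability records should flag an outlier. Loading media per cell and lysates per microgram also favours large cells in the medium, but by roughly twofold, which would only swap neighbours.

Long-term culture might have altered ORF1p expression or release. That limits extrapolation to patients, but it doesn't affect a comparison of two measurements from the same lines.

So yes, expect broadly the same order, with strong expressers giving the strongest medium bands, tube controls faint or negative, and some swaps among similar lines. Take the lysates from the same dishes at media harvest. Agreement will show that extracellular ORF1p tracks cellular content, without establishing active secretion.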